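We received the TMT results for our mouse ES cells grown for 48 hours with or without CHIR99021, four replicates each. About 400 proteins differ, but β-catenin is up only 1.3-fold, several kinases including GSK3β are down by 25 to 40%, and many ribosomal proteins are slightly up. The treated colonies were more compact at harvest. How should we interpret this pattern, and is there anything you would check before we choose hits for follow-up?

This looks like a plausible CHIR response. Much of the β-catenin in ES cells sits at junctions, so a large rise in the signalling pool barely moves the total, and TMT compresses ratios further. Compact colonies fit a shift towards naive pluripotency.

Prolonged CHIR treatment can lower GSK3β protein as well as inhibit it, so that drop may be part of the response. This varies between systems, so check it on a blot normalised to total protein. Lower abundance of the other kinases doesn't demonstrate direct or off-target inhibition. After 48 hours, many changes will reflect cell state. The ribosomal rise could reflect growth, normalisation or different extraction from compact colonies.

First check channel totals, replicate clustering and whether unchanged proteins centre on zero log fold change. If abundant proteins all drift together, revisit normalisation. Confirm that the kinase changes rest on several unique peptides, especially for GSK3β versus GSK3α. Then look for increased Esrrb, Nanog and Tfcp2l1, and confirm pathway activation by Axin2 qPCR or a cytosolic β-catenin blot.

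I'd choose hits with an FDR below 5%, at least two unique peptides and consistent replicates, avoiding a twofold cutoff and treating the ribosomal proteins as one finding. Validate about ten in fresh, density-matched cultures at 6, 24 and 48 hours, using targeted MS for changes too small to blot reliably. Prioritise early responders that reproduce with an unrelated GSK3 inhibitor, or with Wnt3a if Wnt signalling is your interest.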